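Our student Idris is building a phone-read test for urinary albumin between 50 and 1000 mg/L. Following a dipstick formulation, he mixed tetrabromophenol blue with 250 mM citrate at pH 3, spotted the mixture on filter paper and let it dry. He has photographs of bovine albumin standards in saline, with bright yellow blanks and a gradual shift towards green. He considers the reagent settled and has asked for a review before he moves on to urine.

Borrowing the dipstick pH is customary because it keeps the blank yellow, but on filter paper it can sacrifice half to two-thirds of the slope. Idris has yet to test that choice.

He should start at pH 4, drying 100–250 mM citrate and 5–10 mM dye in separate applications, which is more sensitive than premixing. In one session he should calibrate pH 3, 4 and 5 in triplicate, taking red values at 15 minutes. Slope, linear range and detection limit should decide, even if the winning blank is tinted. The limit is 3.3 × SD of the intercept / |slope|.

Next he should tune the citrate. Excess lowers sensitivity, yet urine carries its own buffer, which can overpower the paper and give falsely high readings. Even 250 mM at pH 4 may be insufficient. If standards in urine disagree with those in saline, he should try 500 mM at pH 4 or return to pH 3, then verify with spiked urine. The expected gains are approximate and come from a single laboratory, so his own curves should settle the recipe.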